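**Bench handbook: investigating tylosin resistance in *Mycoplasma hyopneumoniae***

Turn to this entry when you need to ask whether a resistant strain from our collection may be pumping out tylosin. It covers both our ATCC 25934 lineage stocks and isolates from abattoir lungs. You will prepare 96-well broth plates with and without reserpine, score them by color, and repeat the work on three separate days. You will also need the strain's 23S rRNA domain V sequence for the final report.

1. **Use a final reserpine concentration of 5 µg/mL.** The familiar 20 µg/mL inhibits growth with no tylosin present, which could make the MIC fall for the wrong reason. Reserpine is the probable inhibitor, though its solvent has not been cleared. Cultures grow normally at 5 µg/mL.

2. **Check tolerance first for abattoir isolates, another medium or a higher dose.** The effects above are known for the ATCC 25934 lineage in one medium. Grow antibiotic-free replicates at 10⁶ CFU/mL with 5, 10 and 20 µg/mL reserpine, plus dose-matched solvent controls, untreated culture and sterile broth. Compare them when the untreated culture turns, at around 48 hours.

3. **Act on that check.** If only reserpine wells lag, take the highest dose that does not. If solvent wells also lag, reduce or replace the solvent and start again. If none lag, 20 µg/mL is acceptable. Color is an indirect measure, so confirm normal growth with daily colony counts for 96 hours.

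4. **Match the solvent in both tylosin series.** This leaves reserpine as the only difference.

5. **Give every strain antibiotic-free reserpine, solvent-only and untreated wells.** Read MICs only if these turn together, because unequal growth undermines the comparison.

6. **Divide the MIC without reserpine by the MIC with it.** By convention, a reproducible ratio of at least four suggests efflux. It does not demonstrate transport.

7. **Consult the sequence, as mechanisms can coexist.** Resistant strains with no detected target mutation can drop a hundredfold or more. Those with 23S rRNA mutations may not move, or may drop about fourfold and remain highly resistant.

**Is the lower dose sure to work?** No. It avoids the growth inhibition in the known lineage and medium, and it can reveal large shifts, but it is not established that it gives the full shift. Report an unchanged MIC as "efflux not excluded", and use 5 µg/mL unless your tolerance check supports another dose.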